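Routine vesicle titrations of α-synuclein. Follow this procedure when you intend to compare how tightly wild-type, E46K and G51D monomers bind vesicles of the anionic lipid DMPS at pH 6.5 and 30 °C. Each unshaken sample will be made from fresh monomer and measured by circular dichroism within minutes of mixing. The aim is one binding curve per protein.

1. Book an ordinary session. E46K and G51D overtake wild type in fibril-dye signal only after days on DMPS, which is why aggregation rankings need 400 h. Monomer binding is measured long before that surge.
2. Mix a fixed protein concentration with increasing amounts of lipid, so that the series spans free to fully bound protein.
3. Read promptly at 222 nm and subtract lipid blanks, because this signal tracks the helix formed on binding.
4. Fit the curves and report the affinities that day, since later aggregation cannot change these readings.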